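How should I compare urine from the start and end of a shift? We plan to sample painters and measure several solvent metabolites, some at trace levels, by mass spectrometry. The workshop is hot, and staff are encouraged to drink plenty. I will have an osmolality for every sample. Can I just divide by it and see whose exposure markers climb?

Look at the undivided numbers first. Any reading that stays put while osmolality halves will double after division, mimicking exposure, so check for this in your painters. Dilute pooled urine across their osmolality range, include water blanks, and see which markers remain quantifiable and fall proportionally. Then plot raw concentration against osmolality on log axes, looking for slopes near one. Start by trying exclusion of markers that are broadly unreliable, or barely vary and ignore osmolality. Real uptake can cancel dilution, though, so investigate flat markers that dilute correctly. Divide those that pass.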